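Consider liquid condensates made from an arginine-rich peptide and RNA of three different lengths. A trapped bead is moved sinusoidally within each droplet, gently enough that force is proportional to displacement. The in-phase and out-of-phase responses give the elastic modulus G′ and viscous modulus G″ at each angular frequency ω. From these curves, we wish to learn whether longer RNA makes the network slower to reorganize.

Suppose stress decays through two exponential processes, with viscosities η₀ and η₁ and times τ₀ < τ₁, interpreted as conformational motion and network reorganization. Their stresses add:

G(t) = Σ (ηᵢ/τᵢ)exp(−t/τᵢ).

Under sinusoidal driving, this gives

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

The customary estimate is 1/ω at G′ = G″. Setting x = ωτ₁ and taking ωτ₀ as negligible, that equality becomes

η₀/η₁ = (x − 1)/(1 + x²).

With η₀ = 0, we get x = 1, and the estimate is exact. However, the right side never exceeds about 0.21. Allowing for finite τ₀, the slow crossing is therefore lost at ratios around a quarter, leaving one nearer the fast mode. Its inverse can fall tenfold short of τ₁ and misorder the RNAs.

It follows that we should fit both full expressions simultaneously, with shared nonnegative parameters, and compare τ₁ across lengths. The comparison requires that 1/τ₁ lie within the measured window and that differences exceed the bootstrap uncertainty.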